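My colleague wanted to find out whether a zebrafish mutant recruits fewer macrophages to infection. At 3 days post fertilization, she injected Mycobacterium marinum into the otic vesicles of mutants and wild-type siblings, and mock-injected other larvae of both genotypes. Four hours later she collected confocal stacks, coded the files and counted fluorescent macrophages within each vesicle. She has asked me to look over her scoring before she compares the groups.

Keep the counts as they are and go ahead with the comparison. The vesicle wall is a suitable boundary for this experiment.

That boundary becomes misleading in larvae injected at 4 days post fertilization. By then, macrophages enter the ear less readily and build up around it, so the measurement has to take in the adjoining tissue. Her larvae were injected at 3 days and scored four hours later, when recruited cells can be counted inside and those counts can reveal a defect. She has no need to draw a larger region or repeat the injections.

For each genotype, she should subtract the mean mock count from the mean infected count. This allows for cells that were already present or came because of the needle. She can then compare the two net values and report the uncertainty in their difference.

If the mutant falls short, she should check total macrophage numbers, migration toward an unrelated attractant such as leukotriene B4, and recruitment after tail fin amputation before describing the defect as specific to infection.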